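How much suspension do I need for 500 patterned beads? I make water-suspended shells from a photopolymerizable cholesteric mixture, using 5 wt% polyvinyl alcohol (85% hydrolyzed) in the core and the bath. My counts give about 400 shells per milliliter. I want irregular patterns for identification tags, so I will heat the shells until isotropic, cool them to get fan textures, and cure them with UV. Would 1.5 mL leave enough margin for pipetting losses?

Your estimate assumes the shells survive cooling. With that PVA, you could lose essentially all of them within seconds of their becoming cholesteric again, before curing begins. Remake them with a grade hydrolyzed to 98% or more, at 5 wt% in core and bath. You largely give up the anchoring switch near clearing, but your fans form on cooling anyway. Survival is only qualitatively established, so measure the fraction of an aliquot that completes the whole process. The volume you need is 500 divided by the product of that fraction and your new count per milliliter.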